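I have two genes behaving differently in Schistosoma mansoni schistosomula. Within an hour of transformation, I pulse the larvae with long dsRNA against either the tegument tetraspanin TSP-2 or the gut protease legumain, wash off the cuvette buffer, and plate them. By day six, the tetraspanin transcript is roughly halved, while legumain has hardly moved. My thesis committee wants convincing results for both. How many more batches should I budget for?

Keep dsRNA in the culture medium for the entire six days before spending anything on replication. At this age, long dsRNA works chiefly through prolonged contact, most likely because the gut takes it in soon after transformation. Your wash leaves only the contribution of the pulse, which is around 50% for tegument genes and 0–15% for gut genes. A soak without any pulse should take both beyond 75%.

Set up roughly 400 larvae per 1 ml of Basch Medium 169 containing 5% serum and 30 µg of dsRNA. Not every laboratory finds the same pattern, so split your pilot batches between this treatment and your old one, giving each its own irrelevant-dsRNA control. Use qPCR primers outside the dsRNA fragment, since leftover template can hide silencing.

Then budget about 8(s/d)² + 2 independent batches for 80% power at two-sided 5% significance. Here s is the standard deviation of paired ΔCt differences, and d = −log2(1 − k) for fractional knockdown k. With s = 0.5, a 15% reduction needs nearly forty batches, whereas 75% needs three or four.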